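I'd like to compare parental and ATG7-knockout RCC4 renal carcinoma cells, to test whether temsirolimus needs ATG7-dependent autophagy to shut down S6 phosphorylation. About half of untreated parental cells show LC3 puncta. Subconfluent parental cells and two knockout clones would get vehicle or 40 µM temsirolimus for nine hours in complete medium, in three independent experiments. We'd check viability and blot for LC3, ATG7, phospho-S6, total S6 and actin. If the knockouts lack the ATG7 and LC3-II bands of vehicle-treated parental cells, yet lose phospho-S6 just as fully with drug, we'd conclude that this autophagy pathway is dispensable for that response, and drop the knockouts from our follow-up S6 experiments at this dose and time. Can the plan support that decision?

I need to know whether an equal loss of phospho-S6 could appear even if the response really depended on ATG7. Temsirolimus binds FKBP12 and inhibits mTORC1, after which S6 kinase activity falls and phosphatases strip S6. Autophagy lies on a separate branch downstream of mTORC1, so independence is plausible, but the comparison has to earn that conclusion.

My first concern is whether there is a working pathway to remove. Puncta in half the untreated parental cells suggest there is, although puncta alone don't measure flux. The decision also requires an LC3-II band in parental cells that disappears along with ATG7 in the knockouts. Since LC3 lipidation needs ATG7, that demonstrates loss of function as well as loss of protein. A lysosomal inhibitor would tell me about turnover, but I don't need that rate to ask whether S6 responds without the pathway. ATG7-independent autophagy could persist, but the claim doesn't cover it.

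Next I wonder about the dose. At 40 µM, temsirolimus is far above what mTORC1 inhibition requires and may have additional actions. Nine hours of such exposure could hide a shift in sensitivity or a slower onset in the knockouts. That would matter for a claim about all doses or about kinetics. Here, though, the follow-up decision is confined to the same dose and time, and if S6 is fully dephosphorylated without ATG7, then ATG7 isn't required under those conditions.

Could the signal vanish for a trivial reason? Dying cells could lose it, but viability is being checked, and total S6 and actin would reveal protein loss or uneven loading. Starvation or crowding could lower it before the drug acts, but these are subconfluent cells in complete medium. Each line also has its own vehicle lane, so a knockout with little phospho-S6 to lose would be obvious.

Finally, one clone might have acquired an unusual workaround. Agreement between two clones over three independent experiments makes that unlikely, and any adaptation they shared would still be a response occurring without ATG7.

None of these concerns overturns the inference, so I would go ahead as planned. If the stated pattern appears in viable cells, it supports calling ATG7-dependent autophagy dispensable for this response and dropping the knockouts from S6 experiments at this dose and time.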